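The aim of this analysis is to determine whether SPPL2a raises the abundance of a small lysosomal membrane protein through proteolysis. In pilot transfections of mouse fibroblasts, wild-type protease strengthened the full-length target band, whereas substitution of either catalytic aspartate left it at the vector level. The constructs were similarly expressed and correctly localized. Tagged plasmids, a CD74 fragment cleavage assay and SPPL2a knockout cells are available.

The band that increases is full length, so the protease could be protecting an uncut partner. Such binding can require the catalytic aspartates. Both pilot mutants may therefore have lost protection together with catalysis, and so far we know only that these residues are required.

1. **We will build the decisive control.** We will screen PAL-motif substitutions, which preserve both aspartates, for one with normal expression and localization but no detectable cleavage.

2. **We will run the complete panel.** The target will be co-expressed with vector, wild type, each aspartate mutant, the PAL mutant and an active mutant altered near an aspartate to control for local disturbance. Each will also be assayed on CD74.

3. **We will estimate the retained effect.** Normalized target levels will give R = (mutant − vector)/(wild type − vector), with confidence intervals across independent transfections. A nonsignificant difference from wild type will not count as equivalence.

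4. **We will quantify association.** Co-precipitated protease will be divided by recovered target. A relative verified to share the compartment will control for specificity.

5. **We will judge the inactive mutants jointly.** R near one for any of them will mean that proteolysis is not required. Retention by the PAL mutant, with loss of effect and binding in the aspartate mutants, will favor protection at the active site. Loss of effect throughout will favor proteolysis if binding survives, and will be inconclusive otherwise.

6. **We will probe the mechanism.** To assess active-site occupancy, we will ask whether the target inhibits substrate cleavage by SPPL2a but not by its relative. We will measure mRNA and turnover before claiming stabilization, then examine endogenous target in the knockout cells.

The rationale rests on one other protease and partner, with overexpressed mutants and no structure. PAL substitutions could disrupt binding in our system, and any inhibition we see during overexpression may lack physiological importance.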